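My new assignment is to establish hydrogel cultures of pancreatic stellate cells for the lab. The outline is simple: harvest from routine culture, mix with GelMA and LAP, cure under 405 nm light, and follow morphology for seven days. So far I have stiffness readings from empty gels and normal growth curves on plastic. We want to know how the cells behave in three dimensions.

Before interpreting behavior, I need the cells to survive curing. They can tolerate LAP or light separately yet die from a mild combination, most likely because of radicals. Following the outline could leave me with round, dying cells that I mistake for resting ones.

Scavenging radicals throughout the gel would interfere with setting, so the protection belongs inside the cells. I'll give them two hours at 37 °C in medium with 5 mM N-acetylcysteine, diluted from a pH 7 stock, then rinse three times in PBS and harvest. Casting follows promptly, starting with 10% GelMA, 0.1 mg/mL LAP and 660 mJ/cm².

Some cells will still die, but survivors should branch and join up within the week. I'll cast unprotected cells alongside them and run live/dead staining on both before drawing conclusions from shape. Support for this approach extends only to a week in 10% gels of about 10–20 kPa, so anything softer or longer will need its own viability check.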